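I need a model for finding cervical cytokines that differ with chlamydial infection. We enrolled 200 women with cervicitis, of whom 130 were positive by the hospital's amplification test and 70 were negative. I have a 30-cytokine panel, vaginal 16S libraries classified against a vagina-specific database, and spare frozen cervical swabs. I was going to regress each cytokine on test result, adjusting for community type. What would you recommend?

Your 65% prevalence stands out, because it means several controls are probably infected. Among negatives, that fraction is p(1−Se)/[p(1−Se)+(1−p)Sp]. Taking prevalence p as 0.65, sensitivity Se as 0.95 and specificity Sp as 1 gives about six of your 70. They could blur real cytokine differences, so settle the groups before modeling.

First search every 16S library for Chlamydia trachomatis, checking that your database can assign it. Don't dismiss reads in negative women on the grounds that the hospital assay detects fewer organisms. Its swab may have missed the infection.

For those women, extract the spare swabs and run chlamydia-specific qPCR in replicate, alongside blanks and women with neither reads nor a positive test. I expect most to confirm, although the evidence is sparse. If the comparison women amplify similarly often, the confirmation is unconvincing.

Relabel confirmed women as infected, and leave hospital positives as they are, whatever their reads show. Then regress log cytokine concentration on corrected status and community type, controlling the false discovery rate. Repeat with the hospital labels as a sensitivity analysis.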